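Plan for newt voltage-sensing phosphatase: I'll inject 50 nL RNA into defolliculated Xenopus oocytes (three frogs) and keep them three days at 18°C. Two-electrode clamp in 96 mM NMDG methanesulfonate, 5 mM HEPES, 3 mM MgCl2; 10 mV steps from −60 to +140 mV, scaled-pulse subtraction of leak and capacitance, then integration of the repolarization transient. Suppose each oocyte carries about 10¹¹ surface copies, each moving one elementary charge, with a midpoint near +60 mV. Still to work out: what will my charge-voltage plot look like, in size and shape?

Let's follow one sensor. For three days it sits in an oocyte resting at roughly −30 to −50 mV. With one elementary charge, its Boltzmann slope factor is about 25 mV, so a midpoint of +60 mV leaves it activated only a few percent of the time. Once we clamp at −60 mV, that falls below 1%. It therefore starts at rest, moves outward during our step and returns on repolarization. Together, 10¹¹ copies carry 10¹¹ × 1.6 × 10⁻¹⁹ C, or 16 nC.

Could the surrounding membrane imitate that? An oocyte of roughly 200 nF takes 40 nC over our largest step, but that charge is linear and subtracts away. Even a 2% mismatch leaves under 1 nC, provided our subtraction pulses stay at negative voltages where the sensor barely moves. Native charge movement is probably around a nanocoulomb or less, and our bath, with no sodium, potassium or added calcium and little chloride, limits pump transients and ionic tails. These could nudge the highest points, but we'd need several nanocoulombs to reshape the curve.

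Does the sensor have time to move and come back? It needs roughly tens of milliseconds, and prolonged depolarization can slow its return. As long as we let each transient settle and allow recovery between steps, we collect the same charge. A transient of 15 nC over 10 to 50 ms is of the order of a microampere, which is easily recorded and mostly slower than clamp settling.

So we expect a broad sigmoid, plotting the magnitude of the inward repolarization charge. It starts near zero at −60 mV and passes roughly 1.3 nC at 0 mV, 8 nC at +60 mV, 13 nC at +100 mV and 15 nC at +140 mV. The top will be bending towards a plateau, about 96% saturated, with a fitted maximum near 16 nC.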